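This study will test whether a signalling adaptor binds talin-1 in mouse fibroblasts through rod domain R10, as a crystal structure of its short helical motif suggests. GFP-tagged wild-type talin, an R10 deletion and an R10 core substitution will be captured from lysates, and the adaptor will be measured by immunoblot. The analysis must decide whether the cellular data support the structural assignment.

We will first set the expected direction of change by mapping both mutations against talin's autoinhibitory contacts. R10 adjoins R9, which binds the head. If talin is mostly closed and other sites are plausible, we will favour recovery above wild-type for either mutant. Below saturation, recovery scales roughly with the sum of accessible fraction divided by dissociation constant across sites, so exposing several can outweigh losing one. Requiring a decrease could thus reject a correct structure. A unique site predicts loss, while already open talin predicts unchanged or lower recovery.

Motif dependence will be assessed with an adaptor whose most buried hydrophobic motif residues are replaced by alanine. This should disable all sites' recognition of it without altering talin.

Candidate sites will come from AlphaFold Multimer runs of the motif against each domain, with interrupted domains rejoined according to the structure. Ranking will use low interchain predicted aligned error and consistency across the five top models. We will disregard the screen if it cannot distinguish a known binder from a known non-binder.

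R10, the candidates and a predicted non-binder will then be tested as short fragments, free of full-length autoinhibition. Multidomain positives will be assigned only to regions. Those containing the dimerisation domain will be flagged for possible recruitment of endogenous talin.

Full-length comparisons will use at least three independent experiments, normalised to captured bait. If wild-type lies near the GFP-only background, we will report normalised signals instead of unstable fold changes. Existing evidence is too limited to specify an effect size.

Retained or increased binding by the deletion, together with binding by other fragments, will indicate additional sites compatible with the structure. Any gain must disappear with the alanine adaptor. A claim of opening will require testing an independent activating mutation with and without the deletion.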